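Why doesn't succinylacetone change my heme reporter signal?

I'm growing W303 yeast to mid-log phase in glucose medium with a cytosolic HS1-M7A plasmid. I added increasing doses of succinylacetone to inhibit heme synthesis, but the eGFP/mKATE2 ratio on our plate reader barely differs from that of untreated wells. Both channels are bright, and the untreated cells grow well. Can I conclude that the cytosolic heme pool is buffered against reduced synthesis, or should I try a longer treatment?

Best answer: Healthy W303 cells have so little free heme that M7A is usually almost empty before treatment. The 20-50% baseline you may have seen belongs to S288C derivatives with defective HAP1, whereas W303 has functional Hap1. An empty sensor cannot report a further drop, so your flat curve doesn't establish buffering, and waiting longer won't fix that.

Confirm your HAP1 genotype and try the tighter-binding HS1. Despite its reputation for saturation, it should be around 70% loaded here.

Calibrate each sensor in your strain, using heme-depleted cells for R_empty and permeabilized, hemin-saturated cells for R_full. Convert each ratio R to occupancy with (R − R_empty)/(R_full − R_empty).

Read both sensors in untreated replicates first, since the W303 figures rest on limited data and M7A occasionally runs much higher. Then repeat the doses with whichever has the most room to fall relative to noise, probably HS1. Low M7A alongside well-loaded HS1 is normal and doesn't mean heme deficiency. Assay total heme separately if you need that too.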